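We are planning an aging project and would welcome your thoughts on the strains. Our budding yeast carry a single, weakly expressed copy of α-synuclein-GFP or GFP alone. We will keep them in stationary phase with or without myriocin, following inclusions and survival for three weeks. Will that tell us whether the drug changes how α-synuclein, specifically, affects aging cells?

You need a third strain, expressing a similar amount of GFP with a C-terminal Ras2 membrane anchor. At high expression, myriocin sends both anchored GFP and α-synuclein into inclusions in most cells, an effect that soluble GFP misses. It remains to be seen whether anchored GFP does this at low expression or alters lifespan, so let your experiment check. Verify its membrane localization, then age all three strains with and without drug. Assess inclusions and survival independently, and claim no α-synuclein specificity for any outcome that the anchored strain shares.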